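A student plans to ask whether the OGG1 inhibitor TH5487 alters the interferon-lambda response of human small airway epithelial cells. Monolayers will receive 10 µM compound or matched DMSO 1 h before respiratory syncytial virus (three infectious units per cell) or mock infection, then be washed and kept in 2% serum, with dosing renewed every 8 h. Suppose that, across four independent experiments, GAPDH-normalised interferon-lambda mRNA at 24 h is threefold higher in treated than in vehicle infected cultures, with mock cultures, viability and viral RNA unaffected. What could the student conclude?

Let's start with what else could raise interferon-lambda mRNA threefold. More virus would provide more stimulus, and dying cells could change the population we harvest, but viral RNA and viability are unchanged. At three infectious units per cell, roughly 95% of cells should be infected initially, so altered spread has little room to contribute. The unaffected mock cultures also argue against the compound inducing interferon by itself.

Next we look at the denominator. For normalisation to explain the result, GAPDH would have to fall by about two thirds, or 1.6 cycles, specifically in treated, infected cells. That is unlikely with preserved viability, and it would also inflate viral RNA if we normalised that in the same way. A glance at the raw GAPDH values at equal RNA input would settle it.

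Then we ask whether the effect runs through OGG1. TH5487 blocks OGG1 binding to oxidised guanine in DNA, which can alter transcription, so the mechanism is plausible, and 10 µM is a usual cellular concentration. A single compound can still have other targets. That limits how firmly we assign the mechanism, but the student's question is whether TH5487 alters the response, and the matched DMSO comparison answers that directly.

So the student can conclude that TH5487 increases RSV-induced interferon-lambda mRNA about threefold at 24 h in these cells, without a detectable change in baseline expression, viability or viral RNA. This is consistent with OGG1 normally restraining the response. Unchanged viral RNA is no contradiction, since extra interferon may arrive too late to curb a nearly synchronous infection. To extend the claim, we would measure secreted interferon-lambda and test whether OGG1 depletion reproduces the rise and removes any further effect of the compound.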